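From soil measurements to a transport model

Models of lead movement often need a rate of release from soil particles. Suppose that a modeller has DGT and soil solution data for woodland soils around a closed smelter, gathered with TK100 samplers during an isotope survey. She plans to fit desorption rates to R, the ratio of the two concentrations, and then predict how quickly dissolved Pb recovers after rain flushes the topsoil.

The rates should be fitted to new Chelex deployments, using R = cDGT/csolution. Protons leaving TK100 appear to drive extra Pb off the particles, lifting R severalfold, and up to about tenfold where buffering is poor. A model would mistake this for fast natural desorption and predict too rapid a recovery. Because the distortion changes from soil to soil, one scaling factor cannot remove it. If new measurements are impossible, the existing ratios set only upper limits on resupply. TK100 remains suitable for the survey's isotope work and for Sr.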